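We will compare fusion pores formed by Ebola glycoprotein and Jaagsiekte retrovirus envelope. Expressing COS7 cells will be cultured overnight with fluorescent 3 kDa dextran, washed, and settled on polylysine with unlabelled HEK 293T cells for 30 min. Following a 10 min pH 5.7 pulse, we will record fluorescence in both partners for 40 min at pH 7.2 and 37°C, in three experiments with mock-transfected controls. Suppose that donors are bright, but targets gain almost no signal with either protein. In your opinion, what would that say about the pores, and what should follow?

My first thought is that the pores might be too narrow for 3 kDa dextran, but that assumes the dextran can reach them. Dextran does not cross the plasma membrane, so overnight uptake puts it in endosomes and lysosomes. A donor can be very bright with almost none in its cytosol, and even a wide pore would then transfer little during 40 minutes. Most of the signal would need to be cytosolic for this assay to work, and I expect only slight leakage from those vesicles. Mock controls would be equally negative and would not reveal the problem.

I also wonder whether fusion occurred at all. That is a real possibility, particularly for Ebola glycoprotein, which depends on proteolytic priming and receptor access, but these images cannot separate absent fusion from trapped probe.

I would therefore conclude nothing about pore size or expansion for either protein. I would first inspect the donors, expecting perinuclear puncta instead of diffuse fluorescence. Then I would load calcein-AM to establish that pores open, and introduce dextran directly into the cytosol by microinjection or electroporation, confirming diffuse labelling. Only if calcein passes while cytosolic dextran stays behind would I infer a restricted pore.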